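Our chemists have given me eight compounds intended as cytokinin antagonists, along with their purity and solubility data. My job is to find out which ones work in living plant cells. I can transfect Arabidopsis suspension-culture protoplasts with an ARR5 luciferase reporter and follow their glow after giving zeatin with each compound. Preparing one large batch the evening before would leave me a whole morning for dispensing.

I must start reading about six hours after transfection, using cells that also express ARR2. By the next morning, accumulated luciferase would probably mask most of the induction. Without an extra B-type regulator, even freshly transfected cells respond so weakly that a good antagonist could look like solvent.

That means preparing dilutions beforehand and transfecting at breakfast, with 3 µg reporter and 1 µg ARR2 plasmid per 200,000 cells, in four to six replicates. At hour six I add 200 µM D-luciferin and begin five-minute readings at 25 °C. Every compound, and the vehicle, needs paired wells, which receive 1 µM trans-zeatin or mock at hour seven.

For each pair I will integrate from hour seven to seventeen and calculate S = AUC(zeatin) − AUC(mock), where AUC is area under the curve. Inhibition is 1 − S(compound)/S(vehicle). Comparing total light would understate it.

These conditions were developed for protein inhibitors in one culture, so I will first compare starts at six to eight hours and titrate ARR2. A constitutive luciferase control should flag compounds that merely dim the enzyme or harm cells.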